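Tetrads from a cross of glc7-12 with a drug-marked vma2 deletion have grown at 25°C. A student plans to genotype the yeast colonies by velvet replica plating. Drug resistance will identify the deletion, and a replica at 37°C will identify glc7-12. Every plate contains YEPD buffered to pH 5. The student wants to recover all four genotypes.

1. What is the usual scoring rule, and why does it fail?

Growth at 37°C normally means GLC7. However, this medium suppresses glc7-12, like rsp5-1, so single mutants would be misclassified as wild type.

2. Which replicas should grow very poorly at 37°C?

The double mutants should, because either allele shows a severe defect there when combined with a vma deletion.

3. What should the student change?

Add unbuffered YEPD replicas at both temperatures, and genotype vma spores by sequencing GLC7. Include wild type and both parents throughout, since evidence across backgrounds is thin.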